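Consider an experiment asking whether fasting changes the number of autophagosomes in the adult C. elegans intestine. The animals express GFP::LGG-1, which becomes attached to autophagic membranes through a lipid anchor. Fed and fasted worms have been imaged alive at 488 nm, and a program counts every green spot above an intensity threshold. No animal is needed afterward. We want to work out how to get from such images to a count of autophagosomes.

Fix the worms briefly in 95°C water, then cool them before imaging. To see why, write each pixel as I = R + A + B: reporter, gut autofluorescence and background. Granules make A spotty, so thresholding counts them too, and subtracting a constant cannot remove them. Heating drives A nearly to zero while generally sparing membrane-anchored R, leaving I ≈ R + B. Soluble GFP is poorly preserved, so interpret only the puncta. Evidence is sparse, so verify both assumptions. In untagged worms, (fixed − B)/(live − B) should be far below one. In tagged worms, puncta should resemble those in granule-free regions of live siblings.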